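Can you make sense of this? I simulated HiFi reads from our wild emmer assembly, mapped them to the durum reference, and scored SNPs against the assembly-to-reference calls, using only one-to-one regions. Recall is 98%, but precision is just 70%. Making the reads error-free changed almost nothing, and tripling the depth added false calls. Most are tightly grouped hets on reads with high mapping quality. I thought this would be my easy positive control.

My best bet is that reads from emmer sequence that is missing or collapsed in durum are landing on related copies. Their differences appear as clustered hets, and mapping quality stays high because the reference offers no competing location. Restricting the scoring to one-to-one regions doesn't stop reads from elsewhere mapping into them, and extra depth only strengthens their signal.

Reads simulated from a haploid assembly should give no true hets. Take about twenty clusters and look up where the reads carrying the false alleles originated, using the simulator's read names or alignment output.

If they come from emmer-specific insertions, paralogs, homoeologs or unplaced contigs, that confirms it. Include durum's unplaced scaffolds in the reference, then filter hets and mask het-dense windows or those above about 1.5 to 2 times median depth. Recheck recall afterwards. Keep diploid calling, since haploid mode would hide your best warning sign.

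If they originate at or beside the same locus, look for a collapsed tandem duplication or misalignment around a structural variant, and exclude those intervals from both call sets.

I'd map with minimap2. Repeat-aware Winnowmap2 can't correctly place reads whose source is missing either, and it may lower SNP accuracy. That's uncertain for wheat, so score both before switching.

For a clean positive control, keep only reads with over half their bases originating in the one-to-one regions and rerun at both depths. Precision should jump and stop falling with depth, though recall may dip. If precision stays low, check that the truth alignment actually covers the disputed sites. Keep the whole-genome result too, because real emmer reads will have the same problem.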